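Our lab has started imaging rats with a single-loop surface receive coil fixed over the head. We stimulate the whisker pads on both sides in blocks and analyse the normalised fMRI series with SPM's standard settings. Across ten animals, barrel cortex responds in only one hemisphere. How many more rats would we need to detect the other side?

Extra rats cannot help if those voxels never enter the model. A surface coil's sensitivity fades with distance, so an off-centre loop can leave one side dark enough for SPM's default masking to reject it. Rejection in any animal removes it from the group.

View each rat's mean image and mask on the anatomy, followed by the group mask. If barrel cortex is faint but excluded, supply an explicit brain mask, reduce the intensity threshold and refit. Check the resulting coverage and temporal signal-to-noise ratio on both sides before planning more animals.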